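How does a resistant bacterium pass a properly run susceptibility test? Laboratories judge staphylococci by the clear zone around an antibiotic disc, with one cutoff for the genus. Resistant Staphylococcus pettenkoferi sometimes passes, probably because its zones are normally so wide that shrunken ones still qualify.

I also read that doses of some respiration inhibitors, chosen in human cancer cells, only partly block mouse melanoma cells, possibly owing to an altered binding site. In each case, one group's typical value gets treated as everybody's, and the forecast leans towards that group.

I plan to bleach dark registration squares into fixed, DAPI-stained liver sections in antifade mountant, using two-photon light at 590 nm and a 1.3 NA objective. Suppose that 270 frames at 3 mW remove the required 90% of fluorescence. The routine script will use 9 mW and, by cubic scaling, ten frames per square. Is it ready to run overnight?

My inherited number is the exponent, and my odd species is DAPI. The script assumes that it responds to power as sharply as other dyes do. If it doesn't, I will get faint squares that I may never find again.

The direction is something I had to look up. Fixed DAPI near 590 nm bleaches with an exponent above 1 and at most 2, though support is thin and the cause unknown. Tripling power buys 3–9 times the fading rate, not 27, and roughly unchanged bleaching per photon collected. With exponential decay, ten frames would remove only about a quarter to a half.

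So it isn't ready. Since I want bleaching, I should budget for the slow end, 90 frames. I'll follow spare fields at 9 mW to 90% loss, confirm their darkness at 3 mW, and enter that frame count in the script.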